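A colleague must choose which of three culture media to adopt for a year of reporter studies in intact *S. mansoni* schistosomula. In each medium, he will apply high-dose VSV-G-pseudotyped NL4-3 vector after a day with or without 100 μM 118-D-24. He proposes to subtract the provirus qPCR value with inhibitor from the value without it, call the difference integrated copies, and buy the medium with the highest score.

This score could reject all three media, or pick one on noise. The integrase inhibitor does not detectably reduce provirus signal in these larvae, even though integration is demonstrable by sequencing without drug. Substituting AZT or nevirapine would leave the same problem.

A better design gives each medium matched doses of active and heated (65°C, two hours) DNase-treated vector. Early and late cDNA at 24–48 hours should approach background in the heated arms. That difference is still not an integrated copy number, because intact particles may deliver DNA that never inserts.

He should therefore sequence junctions from equal DNA inputs at comparable depth. Reads need a vector end and at least 30 uniquely mapped host bases at mapping quality 30, with duplicates removed and sites within 250 bases merged. About one in ten should have the long terminal repeat's final CA directly against host sequence, as integrase leaves it.

I recommend choosing among media that give both a heat-sensitive signal and CA junctions, guided by the separate CA counts, and deleting the subtraction score.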